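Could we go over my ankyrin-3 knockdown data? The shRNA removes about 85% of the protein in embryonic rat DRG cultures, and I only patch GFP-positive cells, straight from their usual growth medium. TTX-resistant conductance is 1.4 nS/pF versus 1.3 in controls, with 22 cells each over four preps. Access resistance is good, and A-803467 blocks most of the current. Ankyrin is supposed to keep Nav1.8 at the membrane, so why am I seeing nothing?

Most likely because your neurons are resting. Ankyrin-3 seems to matter for Nav1.8 conductance mainly after sensitization or injury, probably by protecting the extra channels that PKA sends to the surface from endocytosis. Your knockdown, sample size and pharmacology are convincing, so more identical recordings are unlikely to help.

Give control and knockdown coverslips 250 µM 8-Br-cAMP for 30 minutes at 37°C immediately before patching, with unstimulated sisters alongside. Stagger them and keep recording windows short and equal, since sensitization may fade. First confirm that conductance rises in controls (total sodium conductance shows this more clearly), then look for lower TTX-resistant conductance in stimulated knockdown cells than in stimulated controls.

If controls sensitize and there's still no difference, there are three explanations worth testing:

1. You're measuring the wrong compartment. Ankyrin-3 mainly clusters channels in axonal domains, while whole-cell recording mostly samples the soma. Stain for Nav1.8 and ankyrin-3 in GFP-positive proximal axons and distal neurites.
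2. Embryonic DRG medium usually contains plenty of NGF, which promotes Nav1.8 expression and could mask weaker retention. Once cultures are established, compare your usual dose with 1 to 5 ng/mL for two days, watching survival.
3. Another ankyrin, or the remaining 15%, is sufficient. Blot for ankyrin-B and ankyrin-R, then try a double knockdown if either is abundant or increased.

Meanwhile, check your existing recordings for inactivation shifts, because ankyrin can affect gating without changing maximal conductance.

If everything stays flat, move to a knockout or adult neurons from injured animals. You can already report no detectable change in resting somatic conductance, with a confidence interval that accounts for the four preps.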